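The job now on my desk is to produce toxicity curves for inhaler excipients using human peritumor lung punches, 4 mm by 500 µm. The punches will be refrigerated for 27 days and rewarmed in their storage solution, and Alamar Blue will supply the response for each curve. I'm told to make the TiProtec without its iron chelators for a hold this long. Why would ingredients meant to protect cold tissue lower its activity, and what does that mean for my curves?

The effect is clear, but its cause is unsettled. In human lung punches stored for three to four weeks and rewarmed in the same solution, the chelators lower Alamar Blue activity. Respiratory enzymes need iron, so prolonged chelation may take away iron the cells require. Alternatively, chelators still present during rewarming or the assay may reversibly suppress dye reduction. Omitting them raises the reading just after rewarming either way, although in the second case it might not give me better tissue.

My curves need a starting signal with room to fall. Near four weeks, I can expect about half of fresh activity without chelators, roughly five times what I would have with them. Picking punches by live/dead staining would not secure that signal, because esterase activity and membrane integrity can look similar across a severalfold metabolic difference. Complete TiProtec would be my default for up to two weeks, but experience at that length doesn't reveal the later loss.

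That gives me this order of work.

1. I'll rest the punches overnight in culture medium.

2. For baselines, I'll incubate triplicate punches per planned condition individually in 445 µL warm phenol-red-free DMEM/F-12 plus 5 µL Alamar Blue, shaking for 2 h at 37 °C. I'll read fluorescence at 560/590 nm and subtract blanks.

3. I'll store them at 4 °C in 500 µL chelator-free TiProtec with 1% penicillin/streptomycin, without changing it.

4. On day 27, I'll rewarm them in that solution for 3 h at 37 °C.

5. I'll repeat the assay and divide by baseline to record what remains before dosing.

6. I'll expose the punches, assay again, and fit the responses relative to vehicle controls from the same donor and storage batch. Using fresh controls would count the storage loss as toxicity.

Every punch for these curves, including the controls, will be banked with both deferoxamine and LK 614 left out.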